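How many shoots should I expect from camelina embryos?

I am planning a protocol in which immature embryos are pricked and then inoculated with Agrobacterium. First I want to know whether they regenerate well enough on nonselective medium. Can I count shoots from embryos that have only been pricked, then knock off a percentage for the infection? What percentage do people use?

That shortcut could make a usable explant look poor. On nonselective medium, pricking plus inoculation yields over twice the shoots of pricking alone, so any deduction enlarges an underestimate. This holds for Cam139 with LBA4404/pSB1, and other pairings need measuring afresh.

Run replicate dishes through your entire protocol, bacteria included, beside pricked-only controls. Give them all Timentin, omit hygromycin, and count shoots per starting embryo after ten weeks. Get your transgenic yield from a separate hygromycin run, and judge regeneration by the dishes that were both pricked and inoculated.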